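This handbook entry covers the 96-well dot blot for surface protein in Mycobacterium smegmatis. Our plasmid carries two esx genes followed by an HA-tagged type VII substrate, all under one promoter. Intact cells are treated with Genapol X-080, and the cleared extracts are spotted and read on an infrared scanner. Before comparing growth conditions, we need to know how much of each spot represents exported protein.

1. Build the negative control by deleting both esx genes from the plasmid. A secretion motif mutant can stop releasing protein into the medium yet remain fully extractable, so subtracting its spot could erase your real signal. Deleting the pair can remove both signals.
2. Preserve the promoter and the substrate's ribosome-binding site, coding region, motif and tag, so that it is still made.
3. Run Western blots of whole cells, supernatant, extract and extracted pellet from both strains. Support for this control comes from qualitative blots of one substrate, so yours needs checking.
4. Probe a cytoplasmic marker to reveal lysis, and a native surface protein to show that export and extraction still work.
5. Accept the control if substrate is readily detectable in cells but absent from extract and supernatant. Blocked substrates often fail to accumulate, so do not demand a stronger cellular band.
6. If extract signal persists, test a secretion system mutant. Chromosomal esx copies, pair-independent export or nonspecific extraction could be responsible.
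7. Immunostain intact cells, because extractable protein is not necessarily exposed.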